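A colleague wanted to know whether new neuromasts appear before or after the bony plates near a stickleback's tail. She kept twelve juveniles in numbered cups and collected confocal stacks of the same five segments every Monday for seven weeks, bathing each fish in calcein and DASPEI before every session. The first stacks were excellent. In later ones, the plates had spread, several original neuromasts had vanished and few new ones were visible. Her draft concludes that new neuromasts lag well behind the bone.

The lag is not yet supported, because every late stack comes from a fish already exposed to DASPEI. Repeated exposure is reported to make neuromast labelling unreliable, and a confocal cannot recover signal from an unlabelled organ. Missed neuromasts would seem to arrive late. A plate's original neuromast also normally disappears from view, so failed staining can look like development. Excellent first stacks do not exclude this.

She should repeat the work with two groups. One receives only calcein each week, at 0.2% for 10 minutes, to provide plate histories. The other supplies fresh fish at each stage. These receive calcein, then 0.025% DASPEI for 15 minutes one or two days later, and are rinsed, imaged and retired. Ordering them by plate count and tabulating plates against neuromast positions gives a sequence inferred across fish.

The warning is unquantified and laboratories have had mixed results, so it may not apply to her stock. She can check by comparing restained fish with stage-matched siblings stained for the first time, throughout all seven weeks.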